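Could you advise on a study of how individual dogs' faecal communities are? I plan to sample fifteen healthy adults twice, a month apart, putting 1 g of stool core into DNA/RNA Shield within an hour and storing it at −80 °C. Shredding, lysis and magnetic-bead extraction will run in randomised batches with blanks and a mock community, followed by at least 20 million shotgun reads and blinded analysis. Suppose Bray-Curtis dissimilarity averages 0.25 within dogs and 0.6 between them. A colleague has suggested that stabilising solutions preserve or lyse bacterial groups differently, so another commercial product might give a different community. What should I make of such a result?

The key detail is that all thirty samples go into the same stabiliser, within the same time limit. Your colleague is right that products can recover bacterial groups differently, but your comparison is between samples that share that bias. If Shield and your extraction under-recover a particular group, they will do so in much the same way for every dog at both visits.

A shared bias does not cancel exactly in Bray-Curtis, because it changes how much weight each taxon carries. Another product might therefore give somewhat different proportions and shift both averages a little. To erase a gap as large as 0.25 versus 0.6, however, it would have to hide most of the taxa that distinguish dogs, or add enormous variation between repeat samples. Neither is plausible for a functioning stabiliser used promptly. Nor could Shield make each dog resemble itself unless the dogs already differed. Randomised batches keep processing from lining up with dog identity, and the mock community will expose any gross failure of lysis.

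I would take the result at face value: these healthy dogs have individually distinctive faecal communities that persist over a month, with each dog much closer to its own earlier sample than to other dogs. Test the gap by permuting dog labels, since the pairwise distances are not independent, and name the stabiliser in your methods. You do not need a second product to support that conclusion.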